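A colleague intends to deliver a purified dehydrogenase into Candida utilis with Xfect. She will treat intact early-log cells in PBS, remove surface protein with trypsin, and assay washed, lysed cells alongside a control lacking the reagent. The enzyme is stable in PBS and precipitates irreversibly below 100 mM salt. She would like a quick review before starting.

The enzyme's need for salt settles the choice of buffer. Ordinarily, PBS would deserve a query in C. utilis, where the standard procedure yields less than half the total β-galactosidase activity of early-log cells in salt-free MES at pH 6.0. That advantage is useful only for cargo that tolerates the buffer, and her dehydrogenase would precipitate in it. She already leaves the wall on, harvests young cells and accounts for protein stuck to the outside. She should go ahead in PBS, with the plan unchanged.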